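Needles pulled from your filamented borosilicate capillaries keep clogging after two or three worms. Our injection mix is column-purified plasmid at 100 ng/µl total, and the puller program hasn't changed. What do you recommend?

The likeliest cause is fine debris in the mix, which column purification often leaves behind. Spin it at full speed for 10 to 15 minutes, move the top portion to a clean tube, and load about 0.5 µl from the surface. Your DNA concentration is fine.

To find the source, try a needle loaded with filtered buffer alone, and look at the blocked tip under high power.

- If buffer runs well and the mix still clogs, pass it through a 0.22 µm spin filter, or reprecipitate the DNA with ethanol and wash it well.
- If both clog only after entering worms, tissue or bacteria are plugging the tip. Let the worms crawl on an unseeded plate first, use fresh oil, and keep slight positive pressure on the needle.
- If flow is poor from the start, the opening is too small. Break it slightly wider, to about 1 µm. Puller filaments age and change the taper even with the same program, so rerun the ramp test if your puller has one.

A clearing pulse or a gentle brush against a coverslip edge often rescues a blocked needle. Pull needles the same day and keep them covered. If the trouble began with a new box of capillaries, compare another lot and send us the lot number.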